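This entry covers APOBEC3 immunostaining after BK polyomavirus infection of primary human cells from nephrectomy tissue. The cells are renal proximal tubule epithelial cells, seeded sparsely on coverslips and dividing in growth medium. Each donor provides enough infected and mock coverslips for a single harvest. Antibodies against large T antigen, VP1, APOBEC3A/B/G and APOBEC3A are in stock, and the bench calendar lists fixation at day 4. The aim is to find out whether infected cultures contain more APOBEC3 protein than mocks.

A harvest in the first week misleads in quiescent, differentiated urothelium. There, detectable APOBEC3 accompanies the late extrusion of infected cells, and fixation belongs at about day 21. These coverslips carry dividing kidney cells, in which infection advances within days, so keep the usual schedule.

1. Inspect the cultures daily. Healthy mocks and attached infected cells are needed for a fair comparison, and crowding or starvation can alter protein levels independently of the virus.

2. Fix infected and mock coverslips together on day 4. Viral proteins are normally detectable by then. Waiting three weeks would risk losing much of the infected monolayer while the mocks overgrow.

3. Co-label APOBEC3 with large T antigen or VP1, and add a nuclear counterstain. This confirms that infection took and lets you relate the two signals cell by cell.

4. Use the APOBEC3A/B/G and APOBEC3A antibodies on parallel coverslips. Staining with only the broad antibody suggests APOBEC3B, although its cross-reactivity prevents a firm assignment.

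5. Include a known positive sample and a coverslip without primary antibody. The first shows that the stain works, and the second reveals background from the detection reagents.

6. Choose fields in the nuclear channel and image them all at the same settings. Choosing by APOBEC3 brightness would bias the comparison.

7. Measure antigen-positive and antigen-negative cells separately against the same donor's mock, because an overall mean can hide a change in one group. Summarise by donor, since cells on one coverslip are not independent replicates.

8. Report the finding for this cell type and day. If viral staining is sparse, check the inoculum and the cells before interpreting APOBEC3. If infection and controls are satisfactory, an unchanged signal can be reported as no detectable increase at day 4.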